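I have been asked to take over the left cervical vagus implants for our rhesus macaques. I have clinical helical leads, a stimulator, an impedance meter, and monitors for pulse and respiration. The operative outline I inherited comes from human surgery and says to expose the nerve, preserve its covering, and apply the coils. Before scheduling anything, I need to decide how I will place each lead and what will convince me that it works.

My first concern is what that cord contains. In a rhesus, the sympathetic trunk usually travels beside the vagus and sometimes fuses with it. Following the outline could leave me stimulating both, with perfectly ordinary impedance.

I will free about 3 cm and track the trunk along all of it under magnification. If I cannot find it, I should suspect fusion. Where they merge, I must gently open the shared epineurium and part them, sparing the fascicles. Every coil has to exclude the trunk.

For testing, I need propofol and spontaneous breathing. I will give biphasic trains at 30 Hz and 100 µs per phase, starting at 0.2 mA. Each must last 30 seconds, with at least equal rest, since slowing begins about halfway through. I want 100 × (respiratory rate − baseline) / baseline to fall repeatedly below −20%, probably near 1 mA.

I will not chase bradycardia, which should be slight. A faster pulse means inspecting, reseating, and retesting. That warning rests on little evidence, and its absence cannot prove purely vagal stimulation.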